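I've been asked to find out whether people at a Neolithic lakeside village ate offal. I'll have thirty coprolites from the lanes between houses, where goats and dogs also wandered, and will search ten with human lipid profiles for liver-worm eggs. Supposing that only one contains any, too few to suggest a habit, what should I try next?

I could process the other twenty, but I'd still be admitting specimens on a single criterion. A rule that separates groups under familiar conditions can merge them under others. In certain fluorescent mice, brightness distinguishes two immune cell types in health, yet the two largely overlap in a Listeria-infected spleen.

My overlapping groups may be people and dogs. On limited evidence, coprolites with convincingly human sterols and bile acids can be dominated by dog DNA. My one positive might record a dog's scraps, and more samples could turn such scraps into a human custom.

So host DNA comes next, for all ten, since lipids can't close the question. I'll extract 0.25 g from each interior, sequence 2–4 million shotgun reads, and compare dog with human counts, checking blanks and ancient damage. Any dominated by dog will leave my dietary dataset as possibly canine.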